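In pigs infused with a low-substituted hydroxyethyl starch (HES) over half an hour, an infusate-calibrated enzymatic assay can read plasma HES about a fifth lower than a total-glucose assay by the time infusion ends. The gap persists for at least four hours. Expecting the bias to start near zero and build slowly risks underestimating the whole curve, including its peak.

The enzymatic assay detects only unsubstituted glucose in hydrolyzed HES, so it reads low whenever a sample's degree of substitution (DS) exceeds the calibrator's. The gap's likely explanation is that lightly substituted material is cleaved by amylase and cleared first, with most of the four-hour rise in DS occurring during infusion. Nonlinearity or interference in the total-glucose assay could also contribute.

Metabolism operates during any infusion, so the first sample afterward cannot be assumed to match the infusate. Never use it as an agreement control or to rescale one assay to the other.

Measure total glucose with o-toluidine at every time point. It matches the enzymatic assay on undegraded HES at the calibrator's concentration and also counts substituted glucose, though it requires hot concentrated acetic acid. Its greater accuracy after infusion is inferred from this chemistry. The first two steps are one workable preparation.

1. Boil 1 ml plasma with 0.5 ml of 35% KOH for 60 minutes. Add 12 ml absolute ethanol, chill on ice for 60 minutes, and centrifuge at 3000 rpm for 60 minutes.
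2. Boil the pellet in 5 ml of 2N HCl for 50 minutes, cool, neutralize with 5 ml of 2N NaOH, and filter.
3. Boil 0.5 ml hydrolysate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cool, and read at 405 nm.
4. To estimate DS, also assay the hydrolysate enzymatically and calculate 1 − unsubstituted/total glucose. An error in either assay will look like a DS change.

The early gap occurs in pigs given Tetraspan (6% HES 130/0.42) at about 15 or 30 ml/kg. Its size and timing could differ in humans or with other starches, so do not borrow it as a correction factor. Default to a validated, DS-insensitive assay.

To keep the enzymatic assay, run both on pre-dose, end-of-infusion and final samples from a few subjects, alongside cold plasma spikes spanning the same concentrations. Divergent spikes or high blanks mean that calibration or interference needs fixing. Divergence only after infusion calls for total glucose throughout.

The infusate-calibrated enzymatic assay is right for undegraded HES from the same product, including cold spiked plasma processed immediately, and for simply confirming that substantial HES is circulating. For post-infusion concentrations, use total glucose unless the assays agree within your tolerance for your product, population and time window.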